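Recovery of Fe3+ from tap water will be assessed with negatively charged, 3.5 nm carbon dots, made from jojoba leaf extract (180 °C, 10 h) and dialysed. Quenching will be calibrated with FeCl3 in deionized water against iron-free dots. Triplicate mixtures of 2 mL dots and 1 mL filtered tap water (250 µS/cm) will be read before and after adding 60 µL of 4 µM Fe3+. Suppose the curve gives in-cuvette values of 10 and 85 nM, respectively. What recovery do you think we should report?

Follow the added iron into the cuvette. Your 60 µL of 4 µM solution supplies 0.24 nmol, which spreads through 3.06 mL to give 78.4 nM. The original 10 nM is diluted to 9.8 nM, so the measured increase is 75.2 nM.

On arrival, each ferric ion begins to hydrolyse and may bind a dot, stick to the wall or join a hydroxide colloid. It also meets bicarbonate, calcium and magnesium, although the tap water is fairly low in salts and has been diluted threefold. If these diverted much of the iron or blocked the dots, the increase would fall well short of 78 nM. It falls short by only about 3 nM, so there is no sign of a substantial loss relative to the standards. Such losses are also part of what a recovery test is meant to measure.

The dots, meanwhile, experience a 2% dilution when the spike arrives, which slightly lowers their fluorescence without any quenching. That could matter if the total quench were only a few percent, but it cancels when the iron-free reference has the same volume, as I take yours to have. Any steady background effect of the tap water is present in both readings and largely drops out of the difference.

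I would report about 96% recovery, calculated as (85 − 9.8)/78.4 × 100, with the spread of your triplicates. State that the concentrations are in-cuvette values and that the spike was 78.4 nM. This shows good recovery of freshly added Fe3+ in the diluted tap water, although it does not independently establish that the initial 10 nM signal is iron.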